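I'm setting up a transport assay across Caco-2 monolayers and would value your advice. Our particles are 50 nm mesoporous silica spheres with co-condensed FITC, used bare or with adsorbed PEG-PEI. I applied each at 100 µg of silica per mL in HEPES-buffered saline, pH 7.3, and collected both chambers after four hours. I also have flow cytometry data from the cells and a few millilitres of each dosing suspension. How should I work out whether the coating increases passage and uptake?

Plan around the coated spheres being much dimmer. Adsorbed PEG-PEI can reduce fluorescence about 5- to 20-fold near neutral pH, and for spheres of your size I would initially allow for 20-fold. A direct comparison could make improved passage look like reduced passage. Although a positive surface seems as if it should brighten fluorescein, surface charge is a poor guide to what dye inside the particle experiences.

First, establish your own factor, since that range rests on limited evidence and may shift with buffer or polymer loading. Give some bare spheres a mock coating, with identical incubation and washes, and check the supernatants from both preparations for dye. Read bare and coated spheres at matched silica concentration and a single gain. Calculate R = (coated − blank)/(bare − blank).

Next comes the essential part. Serially dilute each leftover dosing suspension in your transport buffer, so that each formulation has its own standards. Bring these, buffer blanks and all chamber samples to 1 M NaOH, for example by adding an equal volume of 2 M. Rock overnight to dissolve the silica and put the released dye under the same alkaline conditions. Read everything together, exciting near 490 nm and collecting near 520 nm.

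Obtain concentrations as (signal − blank)/slope from the appropriate curve, plotted against concentrations before NaOH addition. Multiply by chamber volume and divide by the applied mass to compare passage. Be cautious about a faint basolateral signal, which could be leaked label instead of intact spheres.

Then determine R again on digested material. A return towards 1 points to an environmental effect on the dye, while a remaining difference suggests that coating removed some.

Finally, keep the cytometry qualitative. Intracellular pH changes emission again, so R cannot turn those intensities into an uptake ratio. Brighter cells with the dimmer spheres would support greater uptake, which you should verify with a pH-insensitive dye or a label-free method.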